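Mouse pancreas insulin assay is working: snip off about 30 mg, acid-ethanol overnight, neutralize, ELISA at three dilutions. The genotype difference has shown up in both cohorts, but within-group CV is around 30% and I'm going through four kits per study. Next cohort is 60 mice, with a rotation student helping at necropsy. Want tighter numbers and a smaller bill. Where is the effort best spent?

Put the effort into extracting the whole pancreas, then run one dilution. Islets are unevenly distributed, so a 30 mg snip is probably your largest avoidable source of scatter, while the extra dilutions account for most of the bill.

1. Take the entire organ, from duodenum to spleen. Trim fat and lymph nodes, blot, weigh and freeze it. If you need histology too, take the same anatomically defined portion from every mouse, accepting that the result is then regional.

2. Homogenize in a fixed volume, about 5 ml of cold acid-ethanol, extract overnight, spin, re-extract the pellet and pool. Report insulin per pancreas as well as per milligram, since exocrine mass can shift the ratio.

3. Choose the dilution from a few whole-pancreas extracts of each genotype, expecting something in the thousands. If your old dilution series were parallel, one mid-curve dilution is enough. Sixty mice in duplicate take 120 wells, so two plates will hold them with standards, controls and a few repeats. Dilute in two or three steps, pipetting at least 10 µl, into buffer containing BSA.

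4. Keep the dissection in one pair of hands. Have the student weigh, label and freeze, and let them practice on spare mice. Standardize fasting and time of day, and alternate genotypes through the necropsy.

5. Balance genotypes and sexes across plates from one kit lot, with the same pooled extract on each.

Before the cohort, check your existing data. If dilution-corrected values agree within about 10%, the ELISA contributes little to a 30% CV. If they don't, fix the dilution technique first. Extracting three snips and the remainder separately from a few spare pancreases will show how much comes from sampling.

Some real variation between mice will remain, so I'd be pleased with 15 to 20%. For further savings, an in-house ELISA or HTRF is worth validating if you run several cohorts a year, but I wouldn't switch for this one.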